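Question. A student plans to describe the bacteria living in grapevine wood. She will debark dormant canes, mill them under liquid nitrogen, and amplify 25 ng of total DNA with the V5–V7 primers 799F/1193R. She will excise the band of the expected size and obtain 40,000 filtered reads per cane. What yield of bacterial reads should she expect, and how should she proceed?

Model answer. The organisms of interest supply very little of the starting material, and the remainder contains relatives of the gene being assayed. In any such mixture, the output depends on both the method's preference and the competitors' abundance. A strong preference can be overwhelmed by a large enough excess.

The competitors here are vine plastid genes, which the primers disfavour, and mitochondrial genes, whose longer product the excision should remove. This combination can deliver nearly all bacterial reads from poplar and olive, but under a tenth from tomato galls. Results differ among laboratories and the reason is untested, so woodiness is no guarantee. She might get almost 40,000 bacterial reads or only a few hundred. In the latter case, the canes would seem to house fewer taxa than they do.

She should find out by sequencing a few canes and classifying the reads. A small host share means that the protocol can stand. A large one calls for blocking oligos in the first PCR, directed at whichever organelles the pilot reveals. These should match her vine's small-subunit rRNA genes exactly, match bacteria poorly, and carry a 3′ C3 spacer that polymerase cannot extend. Blocking both organelles can give about a twentyfold gain in galls, and blocking mitochondria alone can suffice in wheat leaves, but she must measure the benefit in vine. About three extracts sequenced with and without blockers, alongside a blank, should show the gain and any obvious loss of taxa.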